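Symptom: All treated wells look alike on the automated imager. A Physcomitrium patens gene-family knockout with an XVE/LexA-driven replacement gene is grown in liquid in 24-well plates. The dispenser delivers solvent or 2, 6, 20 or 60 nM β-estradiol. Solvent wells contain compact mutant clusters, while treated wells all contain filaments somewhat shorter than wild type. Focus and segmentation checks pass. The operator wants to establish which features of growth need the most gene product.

Likely cause: The doses may all lie above the informative range. Graded rescue can take place entirely below 1 nM, with different states only twofold apart. A flat response up to 60 nM also does not prove that induction is maximal.

Remedy:

1. Reprogram the dispenser for 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM. The crowded low end is the main correction. Use intermediate stocks and equalize solvent across wells.

2. Preculture with enough estradiol to obtain protoplasts, trying about 1 nM first. Regenerate for two days before loading. Verify that solvent wells revert to the null form and that wild type is unaffected across the series.

3. Image at five days for cell shape, subapical cell length and caulonema frequency. Switch to ammonium-free medium at the same concentrations and count gametophores at four weeks. Run agar alongside, because thresholds can differ in liquid.

4. Compare 5 nM with 1 µM before calling the shortened filaments a ceiling. If expression or rescue increases, fill in doses between 1 nM and 1 µM. Bracket any displaced transition in twofold steps. The starting range has a narrow evidence base, and every gene and insertion site needs calibration.

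5. Order features by the dose at which they first appear in the images. RT-qPCR may be too near its detection limit to separate the lowest wells.

6. Divide transgene transcript abundance by the summed wild-type abundance of all family members. A true plateau can fall below one. A value far above one suggests that excess expression may be stunting the filaments, so measure this before raising the working dose.

7. Compare the images with partial knockouts, if available. Rising doses should roughly resemble mutants retaining more genes. Do not let the software score extra caulonemata as better recovery, since they can signal incomplete rescue.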